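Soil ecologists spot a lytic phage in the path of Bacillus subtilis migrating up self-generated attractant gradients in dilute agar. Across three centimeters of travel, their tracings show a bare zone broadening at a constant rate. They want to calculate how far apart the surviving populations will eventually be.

Attractant consumption scales with cell density, so killing leaves a local surplus. Chemotactic drift points up the gradient, hence inward from both sides. Separation can therefore peak and shrink until only a slender infection accompanies the reunited front, which defeats linear extrapolation.

To calculate this, give attractant and nutrient separate equations. Since L sequential stages give latency a relative variance of 1/L, set L ≈ mean²/variance. Omitting either choice can falsely preserve the widening. Closure is not assured for this pair, so check by tracking separation across a 24-cm plate for about 48 hours.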